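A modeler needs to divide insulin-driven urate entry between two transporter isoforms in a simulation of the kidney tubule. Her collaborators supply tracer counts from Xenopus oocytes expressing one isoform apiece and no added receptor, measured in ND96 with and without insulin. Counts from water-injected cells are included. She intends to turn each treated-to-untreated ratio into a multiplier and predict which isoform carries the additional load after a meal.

Begin with what produces a count. In buffer m, an untreated oocyte accumulates background plus basal transport B(m). Insulin adds an increment D(m). Subtracting the matching water-injected value leaves

S(m) = B(m) + D(m), so S/B = 1 + D(m)/B(m).

The increment depends on the frog cell's own insulin signaling, and external K⁺ holds that response down. At ND96's 2 mM, D can approach zero even for an isoform capable of a severalfold rise. Both ratios then lie near one, and their order is a poor guide to responsiveness. To expose D while preserving tonicity, exchange the KCl for 2 mM extra NaCl during both hormone incubation and tracer uptake, retaining ND96 for comparison.

That exchange can also alter B differently for each isoform, so remeasure baselines and backgrounds in each solution. The equation shows that, for equal D, the isoform with smaller B has the larger ratio. Therefore compare S − B as well as S/B.

Neither buffer supplies a kidney multiplier. The K⁺-free condition is artificial, and voltage effects have not been ruled out. She should use it to identify which isoforms can respond, then calibrate magnitudes against renal data.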